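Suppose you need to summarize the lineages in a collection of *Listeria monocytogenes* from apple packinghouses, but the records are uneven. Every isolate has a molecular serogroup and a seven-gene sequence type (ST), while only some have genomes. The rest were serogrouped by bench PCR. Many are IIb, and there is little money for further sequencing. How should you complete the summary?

A summary that puts every IIb isolate in lineage I can overstate that lineage and understate lineage III. ST1512, for example, carries the IIb marker ORF2819 and types as IIb from its genome, yet belongs to lineage III. Repeating the typing will not reveal this. Most IIb clones in apple packinghouses are lineage I, so the job is to find the exceptions.

1. **Place the available genomes first.** This is the most important step. Call alleles by core-genome multilocus sequence typing, for example with the 1,827-gene scheme. Make a neighbor-joining tree from pairwise allele differences, with references from lineages I through IV. Accept the branch assignment wherever it contradicts the serogroup.

2. **Hold the remaining IIb assignments open.** Bench PCR targets the same marker and could mislead in the same way. Store marker patterns apart from lineage, and do not convert them to antigenic serotypes.

3. **Test a cheaper tree.** Concatenate the seven typing genes for the same references and for the publicly deposited ST1512. If ST1512 falls in lineage III, this tree is worth trying on one isolate of each IIb ST.

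4. **Sequence where that falls short.** If the control lands elsewhere or branch support is weak, obtain genomes for representatives of the unresolved STs and return to step 1.

5. **Set an order if funds are tight.** One option is to begin with IIb isolates whose STs are novel or singletons. A singleton differs from every known ST at two or more of the seven loci, whereas an ST sharing six or more alleles with a member of a clonal complex joins that complex. Being new does not make an ST lineage III.

Keep the usual lineage II reading for your IIa isolates, including novel STs. Add IIb isolates to the lineage I total only when phylogeny supports it, and list those still unplaced as unconfirmed.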